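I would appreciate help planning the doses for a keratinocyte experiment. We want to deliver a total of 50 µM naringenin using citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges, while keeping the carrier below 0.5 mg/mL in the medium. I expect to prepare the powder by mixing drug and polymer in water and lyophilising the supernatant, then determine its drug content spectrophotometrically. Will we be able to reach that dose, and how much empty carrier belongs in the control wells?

You should be able to reach it if you change the preparation. Naringenin loading in this network is about tenfold higher when the polymer is soaked in an ethanol solution and filtered than when an aqueous supernatant is lyophilised.

Your dose is about 14 µg/mL. The ethanol procedure gives a loading near 5% of carrier mass, so you would need roughly 0.3 mg/mL of carrier. Your proposed powder would need roughly 3 mg/mL, far above your ceiling.

Stir the nanosponges at 5 mg/mL in absolute ethanol containing 10 mg/mL naringenin for 48 hours, protected from light. Collect the solid by filtration and give it 72 hours to dry at 25 °C. Take a second portion through the same steps without drug.

Sonicate 20 mg of loaded product in 10 mL of ethyl acetate for an hour, stir overnight, and assay at 288 nm. Subtract drug mass from sample mass to obtain carrier mass. Dose the treated wells from that assay, and give the control wells the same carrier mass of your drug-free preparation.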